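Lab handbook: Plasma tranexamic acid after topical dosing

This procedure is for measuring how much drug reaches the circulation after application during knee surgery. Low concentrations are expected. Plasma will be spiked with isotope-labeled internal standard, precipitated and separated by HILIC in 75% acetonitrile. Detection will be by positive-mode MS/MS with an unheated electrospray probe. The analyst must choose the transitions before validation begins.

1. **Run a standard through the column in full scan, and look for m/z 199 co-eluting with 158.** Use working settings. The acetonitrile adduct, 41 units above [M+H]⁺, dominates in these conditions, so the customary precursor misses most of the signal. Avoid flow injection, which exaggerates the share of [M+H]⁺.

2. **Record both absolute intensities whenever you change gas or flow.** Faster LC flow shifts the balance further toward the adduct, and a ratio alone hides losses in total signal.

3. **If the adduct is large, add its transitions.** Use 199.3 → 95.1 as quantifier and 199.3 → 123.2 as qualifier. If it is minor or absent, keep [M+H]⁺.

4. **Divide adduct areas by the area of the labeled standard's adduct.** Quantification in plasma works this way, but cannot be assumed to work without the label.

5. **Run low-level plasma spikes with both precursors in one batch.** High concentrations give the same answer either way. Extend the calibration to the lowest level required and verify accuracy there.

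6. **Validate the precursor with the better signal-to-noise, accuracy and precision.**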